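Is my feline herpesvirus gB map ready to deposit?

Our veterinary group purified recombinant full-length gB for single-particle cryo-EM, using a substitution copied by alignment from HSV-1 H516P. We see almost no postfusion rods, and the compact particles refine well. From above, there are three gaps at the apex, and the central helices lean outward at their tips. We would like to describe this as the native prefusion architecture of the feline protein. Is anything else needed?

Maps like yours can arise when a proline excludes both ends of the conformational change. HSV-1 gB needs straight central helices to be closed, just as it does to be postfusion. H516P leaves it in a primed state, with splayed, kinked helices and a cracked apex. Your gaps may therefore come from the substitution.

Revert it before naming the state. Express the complete mature wild-type protein in human suspension cells, keeping the N-terminal and membrane-proximal regions, and extract with DDM/CHS at pH 8. Run 3D classification within the compact particles, count the classes, and look for one with straight bundled helices and a sealed top. For HSV-1, expect that form to make up a large majority. Whether feline gB behaves likewise is uncertain, and this control will tell you.

If a closed class appears, use it as your native model. To enrich it, test the counterpart of HSV-1 S392C/A527C without the proline, provided those positions are adjacent in your closed map. Check for local distortion afterward. Meanwhile, describe the present map as a primed-like mutant.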